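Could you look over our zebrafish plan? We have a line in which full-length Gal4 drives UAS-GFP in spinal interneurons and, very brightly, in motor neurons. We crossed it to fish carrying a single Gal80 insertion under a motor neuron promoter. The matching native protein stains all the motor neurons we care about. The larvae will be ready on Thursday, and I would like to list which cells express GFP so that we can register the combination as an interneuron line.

Hold off on that name, because your bright motor neurons may stay green. Gal80 must bind Gal4 to inhibit it, and detecting the native protein does not show that the transgene supplies enough. Repression can therefore cover fewer cells than your staining suggests.

On Thursday, image these larvae and their Gal80-negative siblings with matched settings. Identify motor neurons by antibody, and inspect the ventral root axons as well as the cell bodies. If GFP persists, try two Gal80 copies and reimage. Register the pattern you observe, together with the copy number.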